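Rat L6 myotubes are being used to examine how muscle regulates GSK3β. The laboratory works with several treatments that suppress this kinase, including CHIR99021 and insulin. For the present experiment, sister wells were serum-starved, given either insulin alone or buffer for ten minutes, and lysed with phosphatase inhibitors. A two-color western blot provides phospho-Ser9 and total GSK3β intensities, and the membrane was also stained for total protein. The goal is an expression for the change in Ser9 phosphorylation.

Begin with what produces a band. Let L be the amount of lysate protein reaching the membrane, A the GSK3β abundance per unit of that protein, and f the fraction phosphorylated at Ser9. Within the linear range, the total signal is T = aLA and the phospho signal is P = bLAf, where a and b are detection constants.

Dividing gives P/T = (b/a)f. Comparing treated and control lanes on one membrane removes the constants:

R = (P/T in treated)/(P/T in control) = f in treated/f in control.

The amount of phosphorylated protein is Af, so its fold change equals R multiplied by the fold change in A. Thus R describes both the fraction and the amount only when abundance holds steady.

That condition can fail in cells cultured with CHIR99021, which can diminish GSK3β protein as well as inhibit it. SH-SY5Y cells kept in 10 µM for 24 hours are one such case. If A were halved with Af unchanged, R would be 2 despite no gain in phosphoprotein. Each band would then need separate normalization to an independent loading control, and matching totals could not be required.

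These myotubes received only insulin, for ten minutes. They never met CHIR99021, and such a short stimulation changes phosphorylation with little time for abundance to shift. The fold change in A is therefore approximately 1, and the conventional ratio applies.

1. Subtract background and verify that neither channel is saturated.
2. Make the routine check that total GSK3β tracks the protein stain.
3. Compute P/T for every lane.
4. Divide each insulin value by its matched buffer value to obtain R.
5. Summarize R across independent experiments.

An R reproducibly above 1 can be read in the usual way, as increased Ser9 phosphorylation.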